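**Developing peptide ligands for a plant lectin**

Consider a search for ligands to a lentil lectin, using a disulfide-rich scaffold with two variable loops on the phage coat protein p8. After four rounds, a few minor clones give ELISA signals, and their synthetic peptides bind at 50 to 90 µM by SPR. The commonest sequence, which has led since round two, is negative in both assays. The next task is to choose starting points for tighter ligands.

Such data can arise because many peptides on one particle together retain phage through contacts too weak for ELISA or SPR. Demanding a positive assay may therefore eliminate the best parent, although how often is unknown.

Advance the leading sequence beside your strongest confirmed ligand, and test whether that ligand competes with it. Pan its single-position NNK variants, sparing cysteines, for two rounds and sequence them. Abandon it if omitting lectin changes neither recovery nor residue preferences. Otherwise, fix its selected loops and randomize the others in separate p8 libraries, transferring only improved descendants to monovalent p3.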